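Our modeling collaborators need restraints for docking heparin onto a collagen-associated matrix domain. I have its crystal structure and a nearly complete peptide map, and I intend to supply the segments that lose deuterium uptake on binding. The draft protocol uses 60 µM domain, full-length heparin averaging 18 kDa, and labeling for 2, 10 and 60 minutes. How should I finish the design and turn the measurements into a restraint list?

The natural first move is to flood the domain with heparin, but that could give you restraints all over its surface. Several proteins can share one long chain and may aggregate, so even a one-to-one mixture can cause widespread protection and peptide loss.

Make heparin scarce instead. Prepare protein-to-chain ratios of 5:1 and 2:1, plus protein alone. Multiply protein in µM by chain mass in kDa and divide by 1000 times the ratio, giving 0.216 and 0.54 mg/mL.

Check binding by size exclusion in your labeling buffer. Add a 15-second exposure, since two minutes may miss the footprint. Compare deuterated samples for uptake, coverage and split envelopes, then keep the lowest heparin level that yields a repeatable, confined footprint. Go lower if everything is protected, or gradually higher if nothing is. Success varies between groups, so verify the ratio on your domain.

Give the modelers ambiguous restraints for positive patches that respond at low heparin and strengthen with more. Do not forbid contacts with unchanged regions, and test the resulting pose with mutations.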